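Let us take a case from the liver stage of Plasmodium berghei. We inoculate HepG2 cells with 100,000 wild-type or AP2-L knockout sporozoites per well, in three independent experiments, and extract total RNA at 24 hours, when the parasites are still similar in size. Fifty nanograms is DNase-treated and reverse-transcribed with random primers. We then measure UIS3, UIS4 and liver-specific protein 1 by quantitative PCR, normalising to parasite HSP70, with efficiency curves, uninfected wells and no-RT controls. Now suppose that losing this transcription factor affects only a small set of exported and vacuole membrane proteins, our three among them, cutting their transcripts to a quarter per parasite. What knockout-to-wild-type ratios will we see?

I start with the inoculum, which delivers more than invading parasites. Sporozoites are rich in UIS3 and UIS4 transcripts, so any left stuck to cells or plastic could pull those ratios towards one. To lift 0.25 to 0.4, that shared background would have to equal a quarter of the wild-type liver-stage signal. By 24 hours, free sporozoites have largely died or been removed with the medium, while intracellular parasites are growing and transcribing, so I doubt it gets that large. Liver-specific protein 1, essentially absent from sporozoites, provides a cross-check.

Next I consider what else the DNase step does. Heating with its divalent cations can fragment RNA, and incomplete digestion leaves parasite DNA. But fragmentation affects the same amplicon equally in both genotypes, and the no-RT controls would expose residual DNA.

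Random primers also copy the huge excess of HepG2 RNA. That costs sensitivity in both groups alike, and uninfected wells would reveal host amplification. HSP70 lies outside the affected set, and the parasites are similar in size, so it should correct properly for parasite load.

I therefore expect knockout-to-wild-type ratios of about 0.25 for all three genes, or roughly two extra cycles after HSP70 normalisation at near-perfect efficiency.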